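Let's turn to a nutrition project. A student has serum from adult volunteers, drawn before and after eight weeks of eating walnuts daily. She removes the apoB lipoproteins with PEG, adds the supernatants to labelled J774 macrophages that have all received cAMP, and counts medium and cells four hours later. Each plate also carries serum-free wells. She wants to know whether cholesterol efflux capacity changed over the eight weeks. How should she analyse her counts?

You may remember that this assay needs special care when the serum comes from mice. There, ABCA1 may provide only about 1 percentage point, roughly 0-2, of a 10-12% total, and anyone who imports expectations from people can overestimate its role severalfold. Seeing such a small component takes paired wells with and without cAMP.

But look at who gave these samples. They are human, and with human serum ABCA1 contributes substantially to efflux from stimulated cells. Her total is the conventional measure of efflux capacity, which is just what she asked about. She can proceed in the standard way.

For each well, she divides medium counts by the sum of medium and cell counts and multiplies by 100. She subtracts the serum-free value and averages the replicate wells. Then she takes each volunteer's change from baseline and reports the mean change with its confidence interval, treating people as the replicates. She calls the outcome cholesterol efflux capacity, and she has no reason to discount it using a figure meant for mice.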